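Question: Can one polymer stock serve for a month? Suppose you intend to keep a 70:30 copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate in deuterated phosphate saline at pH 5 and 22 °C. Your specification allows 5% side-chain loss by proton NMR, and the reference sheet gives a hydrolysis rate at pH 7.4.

Plan on roughly three days, and set the final limit from early loss measured at pH 5. Acidifying from pH 7.4 slows this hydrolysis only about tenfold, far short of the 250-fold that base catalysis predicts. Loss is also fastest at first, so avoid long-term averages. Record pH and NMR spectra in your formulation on dissolving and after three days, repeating with stronger buffer if the pH drifts. Given about two points of NMR error, accept three days if loss is below 3%. Otherwise, replace the stock sooner.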